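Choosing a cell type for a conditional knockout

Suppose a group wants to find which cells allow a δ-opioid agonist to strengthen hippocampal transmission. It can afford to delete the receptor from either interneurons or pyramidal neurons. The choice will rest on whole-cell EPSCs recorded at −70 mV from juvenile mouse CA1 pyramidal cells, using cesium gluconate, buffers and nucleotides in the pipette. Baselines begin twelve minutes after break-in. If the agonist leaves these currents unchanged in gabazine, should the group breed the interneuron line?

The choice requires a recording that can detect postsynaptic enhancement, and that means putting spermine in the pipette. Without it, AMPA currents in these neurons more than double over roughly ten minutes, even at −70 mV, and the δ agonist SNC-80 then appears inactive. A late baseline misses the rise altogether. With spermine, enhancement occurs despite GABA-A blockade. Relief of polyamine block is one possible explanation, and increased receptor conductance or number is another.

Results differ between laboratories for unknown reasons, so the group should test its own preparation as follows.

1. Prepare Cs-gluconate internal with 100 µM spermine, and a matching solution without it. Interleave cells between the two. Keep spermine identical within each drug and vehicle comparison, because it affects other channels.
2. Add 10 µM gabazine and 50 µM AP5 to the bath, and hold cells at −70 mV.
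3. Choose an unpotentiated pathway, since long-term potentiation can also mask enhancement. Evoke about 20% of the maximal response every 6–10 seconds.
4. Record from break-in. Compare amplitudes at 10–15 minutes with those in the first 30 seconds to confirm that the spermine cells are steady.
5. Apply the agonist, and express each response relative to that cell's predrug baseline.
6. If the agonist fails with both solutions, try 1 µM SNC-80 with spermine as a positive control.

Enhancement with spermine under gabazine shows an effect that does not need GABA-A disinhibition. It makes the pyramidal deletion the more reasonable first choice, and any earlier spermine-free negatives should be repeated. If only the positive control works, the interneuron hypothesis gains some support for the group's agonist. If the control also fails, the assay has not shown that it can distinguish the alternatives. The group should postpone breeding until these recordings give an interpretable answer.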